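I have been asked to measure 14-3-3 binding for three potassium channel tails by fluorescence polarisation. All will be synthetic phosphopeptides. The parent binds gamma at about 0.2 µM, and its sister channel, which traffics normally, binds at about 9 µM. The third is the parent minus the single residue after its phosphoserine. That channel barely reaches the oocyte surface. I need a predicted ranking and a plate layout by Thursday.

My instinct is to rank the deletion last. But the oocyte had to phosphorylate that tail, and my peptide arrives with its phosphate attached. Losing the neighbouring residue can slow the kinase, and weaker binding may expose the phosphate to removal. Since occupancy is about f × P/(Kd + P), with f the phosphorylated fraction and P the 14-3-3 concentration, two moderate defects could explain the empty surface.

I will scale from its own parent instead. A factor of 3 to 25 gives 0.6 to 5 µM, so my ranking is parent, deletion, sister. That factor has a narrow basis, and the plate will test it.

Each row gets 10 nM labelled peptide and gamma from 1 nM to 100 µM, with unphosphorylated control rows. I will fit signal = baseline + amplitude × P/(Kd + P).

If the deletion beats the sister, affinity alone cannot explain its failure. I should therefore also book a short kinase reaction and a phosphate-affinity gel of oocyte extracts, with phosphatase-treated and serine-to-alanine controls.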